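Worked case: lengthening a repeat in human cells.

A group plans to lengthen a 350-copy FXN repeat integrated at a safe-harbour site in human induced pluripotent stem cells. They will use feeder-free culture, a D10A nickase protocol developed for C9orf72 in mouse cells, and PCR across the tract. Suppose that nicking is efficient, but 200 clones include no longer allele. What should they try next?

The protocol has been moved to both a new sequence and a new host. Length changes arise as cells process damaged DNA, and damage that enlarges one motif can leave another untouched. Efficient enzyme activity therefore does not guarantee a product.

In mouse embryonic stem cells, nicks can fail to expand FXN although they work at C9orf72. The reason is unknown, so the same behaviour in human cells is only a suspicion. If it holds, raising the nickase dose could waste months.

The lead worth following is that, in mouse cells, one adjacent break by wild-type Cas9 ribonucleoprotein can add 100–240 FXN repeats in about 3% of clones, leaving most unchanged. Even there the evidence is limited and laboratories disagree.

The group should check with a pilot comparing nuclease, nickase and untreated cells, using a guide about 15 bp from the tract. Screening 300 clones per arm gives a 95% chance of finding an expansion that occurs at 1%. They should confirm candidates by long-read sequencing, inspect both flanks, and scale up only a treatment that yields verified gains.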